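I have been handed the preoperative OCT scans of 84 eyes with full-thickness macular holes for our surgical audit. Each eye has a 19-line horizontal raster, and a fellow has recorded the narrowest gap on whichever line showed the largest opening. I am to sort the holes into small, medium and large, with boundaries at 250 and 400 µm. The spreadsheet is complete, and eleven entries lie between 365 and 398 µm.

These numbers come from slicing often oval holes in one fixed direction. I need the narrowest gap in the widest meridian, which lies off-horizontal about three times in four, so the entries will tend to be low. I will keep each raw value and scan mode, then add 45 to 50 µm to assign a probable group. Those eleven holes are probably large, and any just under 250 µm are probably medium. The offset has thin support and varies widely between eyes, so I will check it wherever radial scans also exist.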